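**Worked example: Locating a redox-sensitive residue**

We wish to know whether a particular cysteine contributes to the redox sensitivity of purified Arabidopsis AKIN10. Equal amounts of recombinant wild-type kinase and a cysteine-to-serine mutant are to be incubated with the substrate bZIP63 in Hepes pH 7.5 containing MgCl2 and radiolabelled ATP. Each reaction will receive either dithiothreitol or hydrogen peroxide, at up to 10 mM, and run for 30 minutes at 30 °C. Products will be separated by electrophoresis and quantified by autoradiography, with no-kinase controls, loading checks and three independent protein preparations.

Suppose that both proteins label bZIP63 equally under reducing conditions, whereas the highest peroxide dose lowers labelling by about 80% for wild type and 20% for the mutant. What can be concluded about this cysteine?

Following the labelled phosphate from ATP to the film, the first question is how much ever reaches bZIP63. If ATP or substrate runs out within 30 minutes, equal labelling could hide a more active mutant, whose spare capacity would then resemble peroxide resistance. That would need a severalfold hidden advantage, which is unlikely from one serine substitution. A short time course would confirm that you are in the linear range.

The phosphate can also end up on the kinase itself, but electrophoresis and a reaction without substrate will distinguish that band. Phosphate that does reach bZIP63 is stable to peroxide, although the protein carrying it could become oxidised, accept phosphate less well, or form cross-linked material that stays higher in the gel. Reducing sample buffer will release disulfide-linked material. More importantly, both kinases meet the same substrate, buffer and peroxide. The mutant retains 80% of its signal, so these shared losses amount to roughly 20% at most and cannot explain the wild type's 80% drop.

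You can therefore conclude that this cysteine is needed for most of AKIN10's peroxide sensitivity under these conditions, while being dispensable for activity when reduced. The likeliest explanation is that its oxidation inhibits the kinase. The remaining 20% could reflect other residues or substrate oxidation. The result does not identify the oxidation product or establish regulation in plants, since 10 mM peroxide is far above physiological levels. Reversal by dithiothreitol after peroxide removal, together with mass spectrometry, would address the chemistry.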